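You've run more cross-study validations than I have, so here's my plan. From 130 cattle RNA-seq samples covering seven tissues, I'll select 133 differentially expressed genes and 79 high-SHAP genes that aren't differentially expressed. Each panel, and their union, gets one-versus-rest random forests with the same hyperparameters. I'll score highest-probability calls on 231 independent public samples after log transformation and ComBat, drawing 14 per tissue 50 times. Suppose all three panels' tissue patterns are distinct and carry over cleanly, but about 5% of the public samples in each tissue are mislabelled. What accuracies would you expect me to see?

I'd expect about 95% for all three: the 133 genes, the 79 genes and their 212-gene union.

If the patterns are distinct and transfer cleanly, each classifier should identify nearly every sample's true tissue, and so be marked wrong on the 5% with bad labels. Each draw has 98 samples, giving about five apparent errors, so individual draws should mostly fall at roughly 92–98%. Your 50 draws reuse the same dozen or so mislabelled samples, so averaging won't lift that ceiling.

Might the bigger panel win just by having more genes? That would require the smaller ones to be short of information, and on your assumption even 79 genes separate all seven tissues, leaving nothing for extra genes to fix. A random panel might also do well with tissues this distinct, but that wouldn't alter these scores.

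The three panels should therefore be essentially tied, missing largely the same samples and agreeing on which tissue those really came from.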